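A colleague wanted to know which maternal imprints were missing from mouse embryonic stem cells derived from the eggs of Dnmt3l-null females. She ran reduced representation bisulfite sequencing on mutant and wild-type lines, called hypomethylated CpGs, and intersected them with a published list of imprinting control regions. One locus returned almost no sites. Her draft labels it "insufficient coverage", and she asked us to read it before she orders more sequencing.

That label is premature. Published intervals can split or truncate the real imprinted region, so strict overlap can discard nearly all the signal from a well-sequenced locus. She should first plot every covered CpG, significant or not, including gaps between intervals and 1–2 kb on each side. Where adjoining CpGs are about 50% methylated in wild type and severely depleted across mutant replicates, she should merge or extend the intervals, stopping where that pattern or coverage ends. She can then rescore all lines on identical boundaries and report both versions.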